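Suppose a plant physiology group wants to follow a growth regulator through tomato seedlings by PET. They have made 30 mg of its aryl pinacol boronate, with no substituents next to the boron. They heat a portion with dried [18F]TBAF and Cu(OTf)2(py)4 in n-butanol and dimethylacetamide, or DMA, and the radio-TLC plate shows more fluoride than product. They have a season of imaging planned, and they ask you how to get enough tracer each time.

You will be tempted to tell them to use more boronate. Have them change the order of addition first. If copper and fluoride get five minutes together before the boronate arrives, conversion at low loading can roughly double. Perhaps a copper–fluoride complex forms and eases transmetalation, although that is unproven.

Here is what they should do. They dissolve 7 µmol of boronate in 300 µL of DMA. In another vial, they dissolve equimolar copper complex, about 4.9 mg, in 100 µL of DMA. They dry the fluoride with just 0.75 µmol of tetrabutylammonium bicarbonate and take it up in 200 µL of n-butanol.

Now underline this part. They add only the copper, and they stir for five minutes at room temperature. Then the boronate goes in. They stir at 110 °C for 10 to 15 minutes, cool, and quench with 1 mL of water.

They should keep that one-to-two ratio of butanol to DMA, because leaving out the alcohol loses most of the conversion. Extra copper buys little and has to be removed afterward.

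Will it work for their molecule? The evidence comes from a single substrate, and five minutes is only a working value, so they should run replicates with and without the stir. Had the boron been crowded by an ortho group, I would not expect a rescue.

With the stir in place, they can lower boronate and copper together for as long as conversion meets their target. They pick the heating time t, in minutes, that maximizes conversion × 2^(−t/109.7), since the isotope decays while they wait.

Finally, they confirm the product by HPLC co-injection and use an authentic standard to check that the protodeboronated arene separates from it. That impurity can elute nearby and bind the same target in the plant.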